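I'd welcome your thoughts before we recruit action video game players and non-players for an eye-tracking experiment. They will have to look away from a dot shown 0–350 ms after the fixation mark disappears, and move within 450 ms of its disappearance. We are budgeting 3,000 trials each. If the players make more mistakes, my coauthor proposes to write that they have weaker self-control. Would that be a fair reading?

Players could earn that result just by moving earlier. When people do this urgent task, their earliest responses are guesses, those about 100 ms after the dot are worse than chance, and later ones recover to a steady level. The picture isn't identical from lab to lab, so trace it in your participants.

Sort all first eye movements, however fast, by time since dot onset. Treat those within 45° of the goal as hits and those within 45° of the dot as misses, noting others separately. Plot hits / (hits + misses) in a moving 40 ms window per person. Compare how low the curves fall, when they reach 75% and where they settle. If one never settles, try relaxing the deadline to sample beyond 300 ms before counting its late errors as lapses.

The coauthor asks, "Do we actually know why people still get it wrong when they've had enough time?"

That is unsettled. They may fail to apply the rule, or the dot may grab their gaze late, and these curves can't tell which. Report those mistakes as plateau errors and leave "self-control" out of the claim.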